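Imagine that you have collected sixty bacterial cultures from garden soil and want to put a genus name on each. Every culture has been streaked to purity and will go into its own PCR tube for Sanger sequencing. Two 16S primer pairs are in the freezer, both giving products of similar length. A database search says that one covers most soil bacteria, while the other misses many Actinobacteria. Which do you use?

Take the pair with broader coverage. Now, when would I distrust that quick answer? I would distrust it if we were amplifying whole soil DNA and treating read proportions as abundances. In that tube, each taxon's share depends on how well all the others amplify, so a predicted shortage can turn into a surplus. We would need group-specific qPCR to check which way things had gone.

But look at what is in our tubes. Each holds one purified organism, and we are asking for its name. There are no other taxa for it to gain share from or lose share to. An isolate that amplifies modestly gets the same identification as it would after amplifying superbly, provided there is enough product to read. Our concern is whether the primers are likely to bind, and coverage is a sensible guide to that.

So run the broader pair with a no-template control, check for a single band, clean up the products and sequence them. Trim the traces and compare them with type-strain references. If a culture fails, check its DNA and try another pair.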